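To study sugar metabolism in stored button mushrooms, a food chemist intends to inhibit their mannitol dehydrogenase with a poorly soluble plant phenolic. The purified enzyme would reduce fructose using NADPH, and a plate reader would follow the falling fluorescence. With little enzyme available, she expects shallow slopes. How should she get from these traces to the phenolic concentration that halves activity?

Begin with one plate of replicate wells, with and without enzyme, at zero, middle and top phenolic doses and the planned fructose concentration. The need follows from what a slope contains.

Write the rate of fluorescence loss as S = kv + D, where k is brightness per unit of NADPH, v is the enzymatic rate and D is background loss. An enzyme-free blank loses signal at rate B. Subtraction and calibration give

(S − B)/k = v + (D − B)/k.

This approximates v only when D − B is small beside kv. Once B exceeds S, the answer is negative for every positive k.

That happens with the enzyme AKR1C3 reducing etiocholanolone, where some blanks outrun reactions, especially at high indomethacin doses, and no half-inhibitory concentration emerges. The mushroom enzyme need not behave alike, but if it does, her curve will reflect drift.

Equally bright blanks with little drift or scatter beside the uninhibited rate let her keep fluorescence. If only k changes, she should try calibrating NADPH at each dose, verifying a few wells by product measurement. If drift swamps the reaction, she should measure mannitol chromatographically, with blanks, and fit that against dose.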